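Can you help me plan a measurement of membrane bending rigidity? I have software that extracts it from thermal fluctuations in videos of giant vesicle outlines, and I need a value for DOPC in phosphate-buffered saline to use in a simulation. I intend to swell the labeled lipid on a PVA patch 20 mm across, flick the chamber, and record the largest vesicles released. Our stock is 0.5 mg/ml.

Your fit assumes a freely fluctuating membrane, so the result depends first on getting isolated vesicles. Saline makes them grow on PVA as adjoining, attached hemispheres, and a flick sets them adrift in clusters. Contact with neighbors constrains their motion and can bias the rigidity. Ultrasound is no cure, as it yields smaller vesicles with tubules and debris.

Limit the deposit to about 1.3 µg/cm², which is roughly 8.2 µl of your stock spread across the patch. Follow at least two hours of vacuum drying with about an hour in 1 ml of buffer at room temperature. Replace the flick with gentle up-and-down pipetting of 200 µl immediately above the film. Carry the vesicles in a cut tip to a chamber given five minutes with 3 mg/ml beta-casein.

How many will be single is not established, so survey that chamber and lower the deposit next time if groups remain. Record only visibly fluctuating, nearly spherical vesicles that have no neighbors or defects. Fit each separately, and report the spread along with the mean.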